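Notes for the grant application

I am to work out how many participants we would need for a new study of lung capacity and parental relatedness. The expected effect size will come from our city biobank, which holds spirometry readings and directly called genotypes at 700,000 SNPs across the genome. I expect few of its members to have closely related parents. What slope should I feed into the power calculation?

Most people would regress lung capacity on F_UNI, the ready-made SNP-by-SNP inbreeding score. But with human arrays, that gives roughly var(F_ROH)/var(F_UNI) times the slope for F_ROH, the share of the genome in homozygous runs beyond 1.5 Mb. Outbred cohorts like ours show the widest gap. Halving my assumed effect, with everything else fixed, would quadruple recruitment.

Labs don't all find this pattern, so I'll fit each score alone, then both together, checking that ratio and whether F_UNI adds much. Barring a clear contradiction, I'll design the study around F_ROH and its slope.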